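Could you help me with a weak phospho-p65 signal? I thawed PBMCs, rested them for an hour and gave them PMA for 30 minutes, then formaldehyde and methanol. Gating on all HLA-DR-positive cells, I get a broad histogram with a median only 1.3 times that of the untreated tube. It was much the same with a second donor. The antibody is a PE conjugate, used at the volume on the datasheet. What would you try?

I'd change the gate first. At 30 minutes, PMA alone activates NF-κB in essentially all T and B cells, but does little in monocytes. HLA-DR pools B cells, monocytes and dendritic cells and excludes most T cells, so monocytes are probably holding your median down. Regate your existing files into lymphocytes and monocytes by scatter, including the HLA-DR-negative cells, and compare each with its untreated counterpart. Next time, add CD3, CD20 and CD14 using clones validated for methanol, plus a fixable viability dye.

If the lymphocytes are also weak, shorten the stimulation. Thirty minutes should work, but phospho-p65 often peaks at around 5 to 15. Try 0, 5, 10, 15 and 30 minutes with 50 ng/mL PMA at 37°C. Ionomycin (1 µg/mL) is optional. Stop by adding formaldehyde directly to 2%, since the signal can decay during a spin.

Thawing can also raise the baseline, so rest the cells for two hours and compare untreated cells with a control lacking the phospho antibody. If they're much brighter, titrate it down in twofold steps and choose the best stimulated to untreated ratio, as the datasheet volume may just add background.

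Include 15 minutes of 100 ng/mL LPS in serum-containing medium as a monocyte positive control. If that works and PMA doesn't shift the lymphocytes, replace the PMA. If neither works, try another antibody, such as the pS529 clone K10-895.12.50. Even good p65 shifts are often only two- to threefold, so if yours stays too small, switch to IκBα degradation at 20 to 30 minutes.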